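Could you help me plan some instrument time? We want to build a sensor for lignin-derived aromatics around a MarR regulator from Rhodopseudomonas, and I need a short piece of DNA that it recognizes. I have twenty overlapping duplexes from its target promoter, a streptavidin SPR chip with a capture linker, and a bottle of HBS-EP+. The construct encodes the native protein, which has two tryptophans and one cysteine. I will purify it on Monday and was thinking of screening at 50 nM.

The most important change is to add reductant before your first injection. That lone cysteine could join neighboring dimers through disulfides. SPR responds to mass, so oxidized protein may give large signals on all twenty duplexes and conceal the one you need.

1. Purify with 1 mM TCEP, without counting on it to protect the protein after dilution.
2. Add fresh 1 mM DTT to your HBS-EP+, and use this both to run the instrument and to dilute samples.
3. Inject 10, 100 and 1,000 nM, and include an unrelated duplex. Occupancy is C/(C + KD), so if KD were 300 nM, your 50 nM would fill just one site in seven.
4. Shorten and align the positive duplexes to obtain your sensor element.

Should everything bind, pre-reduce the stock and repeat before trying less protein, more salt or competitor. The precaution rests on a single repressor, and some relatives instead release DNA when oxidized. Compare both states of yours before settling on the sensor's working buffer.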